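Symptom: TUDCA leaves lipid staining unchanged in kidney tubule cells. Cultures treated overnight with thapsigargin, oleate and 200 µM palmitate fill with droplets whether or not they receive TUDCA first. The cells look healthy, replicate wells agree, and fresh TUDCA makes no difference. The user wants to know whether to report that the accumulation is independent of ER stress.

Lower the palmitate before concluding anything, because a heavy load can mask rescue entirely. Keep oleate constant and repeat at 0, 50, 100 and 200 µM palmitate, with and without TUDCA. Include matching wells without thapsigargin at every level, since fat alone may supply much of the staining. Subtract the fat-only reading from the fat-plus-thapsigargin reading to find what the stressor adds, then divide the drop caused by TUDCA by that difference. Judge rescue at the lowest load where the difference is clear. That load must be found afresh for kidney cells.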